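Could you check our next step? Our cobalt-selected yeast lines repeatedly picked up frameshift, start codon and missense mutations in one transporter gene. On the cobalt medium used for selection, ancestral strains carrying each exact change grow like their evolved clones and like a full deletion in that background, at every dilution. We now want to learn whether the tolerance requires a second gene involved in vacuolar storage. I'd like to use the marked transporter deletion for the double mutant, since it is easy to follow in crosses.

Go ahead with the marked deletion. Substituting one is risky when complete loss has merely been inferred from disruptive mutations, related stresses or reporters, because it can behave oppositely under selection. Your rebuilt alleles already match both the evolved clones and the deletion on the selecting medium, in the same background. Cross it to an isogenic deletion of the storage gene. Then spot the wild type, both single mutants and the double mutant with and without cobalt, and ask whether removing the transporter still improves growth when the storage gene is missing.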